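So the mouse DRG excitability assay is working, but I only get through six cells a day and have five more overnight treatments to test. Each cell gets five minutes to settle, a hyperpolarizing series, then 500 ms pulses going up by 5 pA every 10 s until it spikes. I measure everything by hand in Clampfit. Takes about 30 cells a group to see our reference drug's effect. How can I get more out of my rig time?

Your biggest saving is probably the rheobase search, since reaching 300 pA currently takes ten minutes. Use 50 pA steps every 3 s until the cell spikes, then 10 pA steps across the last interval, keeping 5 pA for low-threshold cells. That takes about a minute.

Step rheobase can also miss reduced excitability, probably because abrupt steps outrun sodium channel inactivation. Add 1 s ramps, bracketed similarly up to 1 nA, and count spikes at one to four times step rheobase. Compare ramp rheobase and the fraction responding, keeping ramp failures as censored at 1 nA. Check with your reference drug whether these measures need fewer cells.

Cut settling to two minutes if resting potential and rheobase are stable by then in a few test cells, and replace the hyperpolarizing series with a few repeats of one small step unless you need sag. Compare old and new searches in the same cells, alternating the order, then confirm that the reference effect survives.

Batch the analysis with pyABF or Clampfit's event detection, checked against files you've already measured. Pull pipettes beforehand and stagger dosing so exposure times match. Ten to twelve cells a day is a reasonable target, unless finding and sealing cells takes most of your time.

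Run the five treatments against a shared, larger vehicle group, interleaved daily and blinded across several mice. Sticking to a narrow cell size range may reduce the scatter, but budget for 30 per group until you know. If that's still too slow, rank the treatments by calcium imaging with field stimulation and patch the best two.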